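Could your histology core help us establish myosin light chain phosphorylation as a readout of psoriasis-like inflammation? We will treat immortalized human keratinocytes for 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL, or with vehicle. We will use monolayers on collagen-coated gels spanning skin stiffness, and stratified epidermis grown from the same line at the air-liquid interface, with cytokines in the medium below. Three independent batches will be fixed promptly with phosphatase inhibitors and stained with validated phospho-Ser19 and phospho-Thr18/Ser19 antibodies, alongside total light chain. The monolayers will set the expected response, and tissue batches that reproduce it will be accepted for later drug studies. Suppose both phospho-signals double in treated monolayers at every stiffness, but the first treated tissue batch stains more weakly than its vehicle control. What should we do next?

Prompt fixation with phosphatase inhibitors makes loss of phosphate during handling an unlikely explanation, particularly since vehicle tissue is processed the same way. The antibodies are validated, and total light chain staining can show whether there is simply less protein. Delivery from below gives the cytokines access to the basal cells without crossing the cornified barrier, and poor delivery would more readily produce no change than a decrease. One batch could still be an outlier.

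The larger question is whether the monolayer can specify what tissue ought to do. Doubling at every stiffness shows that the response is robust to the substrate, but all those cells remain spread on collagen. In stratified epidermis, most cells leave that surface, differentiate and transmit tension through junctions with their neighbors. Myosin activity varies between layers and can be substantial in the upper living ones. Sharing a cell line does not make the two systems equivalent.

These cytokines also disturb differentiation. They could reduce a strongly stained upper population or relax its junctions, lowering the overall signal even while basal cells respond as the monolayers do. Phosphorylation might instead fall throughout the tissue. Either outcome could be a real feature of an inflamed epidermis.

The acceptance rule would then discard properly responding tissues and retain unusual ones, perhaps those that stratified poorly and most resemble monolayers. Later drug studies would rest on a response selected in advance, and a drug that lowered the signal might be scored as beneficial when it was deepening the tissue's actual change.

The direction in tissue remains uncertain, so the first batch should be kept and agreement with monolayers dropped as a requirement. The core should complete all three batches, measuring each phospho-signal relative to total light chain separately in basal and suprabasal layers. Adjacent sections should establish inflammation independently, using a marker such as S100A7. If inflamed tissues consistently show a decrease, that decrease should become the candidate readout for the tissue model.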